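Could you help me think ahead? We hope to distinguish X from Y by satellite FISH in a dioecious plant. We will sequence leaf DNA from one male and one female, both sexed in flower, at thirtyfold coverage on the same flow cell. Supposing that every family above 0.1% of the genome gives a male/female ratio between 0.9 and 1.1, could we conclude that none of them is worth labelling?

Too few reads would be the usual objection, but thirtyfold coverage samples families of that size amply.

The difficulty is in inferring local sameness from overall sameness. Two inventories can nearly match while one small section differs sharply, and can match exactly while their contents sit in different places.

Your inventories include every autosome. A family with fifty units there, one on X and five on Y gives 56 in the male against 52 in the female, well inside your range. Equal blocks on opposite arms would fall inside it too. You might abandon perfectly diagnostic satellites, although only hybridization can show whether your plant has any.

So no, a flat ratio doesn't disqualify a probe. Devote at least half your panel to those families, mixing the most abundant tandem repeats with some at 0.1–0.25%. Use the rest for rarer biased families, largest first, keeping even tiny ones with ratios of at least 2 or no female reads. Test several plants per sex, because even your strongest bias could be an autosomal variant.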